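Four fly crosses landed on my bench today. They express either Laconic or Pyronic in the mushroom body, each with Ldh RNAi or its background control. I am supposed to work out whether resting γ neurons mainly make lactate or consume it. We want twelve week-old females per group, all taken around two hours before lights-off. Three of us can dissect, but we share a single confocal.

Forty-eight live recordings will never fit that window. Fortunately, both sensors still report resting genotype differences after brief cold fixation, so we can collect first and image afterward.

We will dissect in PBS with short, equal delays, fix in ice-cold 4% paraformaldehyde for 45 minutes, rinse, and mount in one medium. I will excite at 458 nm, unmix the background, and calculate YFP/CFP for each lobe, keeping one value per brain.

Both sensors lose FRET on binding. If γ neurons use Ldh to maintain a lactate pool, knockdown should raise the Laconic ratio and lower the Pyronic ratio. Opposite shifts would also argue against a shared fixation artifact. The α lobes have little Ldh and should stay unchanged.

Support for this approach is still limited, so I will include brains bathed in 40 mM lactate or PBS before fixation. If slides wait overnight, these controls will stay with them in darkness at 4°C. I need to see lactate lower the Laconic ratio before trusting any null, and I will claim only direction.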